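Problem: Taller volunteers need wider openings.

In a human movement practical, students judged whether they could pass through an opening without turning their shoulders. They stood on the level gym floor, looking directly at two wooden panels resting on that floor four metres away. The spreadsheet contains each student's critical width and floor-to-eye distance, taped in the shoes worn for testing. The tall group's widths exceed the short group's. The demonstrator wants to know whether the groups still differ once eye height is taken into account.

Check first what the volunteers were looking at. Geometric eye height can be a poor denominator for photographs and rendered scenes, where perceived eye level may sit far from the vanishing point and move upward with a raised depicted floor. Such experiments call for each person's eye-level settings in every scene.

These students viewed real panels on the same unaltered floor that supported their feet. There was no pictured viewpoint to interpret and no floor offset to subtract, so use the taped heights in the ordinary way.

Divide each student's critical width by their floor-to-eye distance, keeping both in centimetres. Average these ratios within each group, and calculate the difference between the group means with a 95% confidence interval. Plot individual widths against eye heights to spot entry errors.

A narrow interval around zero is consistent with both groups needing the same opening relative to their size. A wide interval leaves the question unsettled. Larger raw widths are expected in the tall group, since taller people tend to have broader shoulders.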